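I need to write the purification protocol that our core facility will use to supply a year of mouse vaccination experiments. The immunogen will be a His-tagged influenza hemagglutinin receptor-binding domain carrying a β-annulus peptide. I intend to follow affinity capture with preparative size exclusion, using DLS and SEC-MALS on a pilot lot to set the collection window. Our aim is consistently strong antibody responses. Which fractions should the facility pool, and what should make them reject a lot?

Most people would collect the particle peak or, finding none, either abandon the construct or pool the clean monomer. Both fallbacks are risky. On one viral receptor-binding domain, this peptide substantially improves mouse antibody responses although DLS and SEC-MALS show predominantly monomer. Scarce stable aggregates are one unproven explanation, so a tight window might remove the active material.

Establish the benefit for your domain before fixing the process. Take the affinity pool without size fractionation, check purity, solubility and folding, and record size for information. Immunize roughly six mice with it and six with unfused domain, holding boundaries, tags, purification, endotoxin, dose and adjuvant constant. Measure titers and neutralization after both prime and boost.

Adjust and rerun if both arms fail, saturate or vary widely. Abandon the fusion if an informative comparison excludes a worthwhile gain. Selecting this way uses additional mice and has not been benchmarked against other approaches.

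If the fusion clearly wins and a second lot agrees, give the facility that exact process. Reject lots on purity, solubility, folding or endotoxin, omit any particle requirement, and repeat the immunization whenever purification changes.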